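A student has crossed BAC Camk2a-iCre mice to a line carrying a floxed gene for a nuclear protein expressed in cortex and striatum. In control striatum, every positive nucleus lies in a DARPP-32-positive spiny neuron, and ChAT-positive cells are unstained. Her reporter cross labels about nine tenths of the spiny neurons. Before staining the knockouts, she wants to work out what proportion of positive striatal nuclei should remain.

A hasty adjustment for interneuron deletion would subtract nuclei that were never in this count. The reason follows from how the count arises.

Each cell class contributes its number of expressing cells multiplied by the fraction that escapes recombination. Let S and C be the control densities of protein-positive spiny and cholinergic neurons, and let s and r be their recombined fractions. Once existing protein has cleared:

Knockout/control = [S(1 − s) + C(1 − r)] / (S + C).

The cholinergic term matters when those interneurons express the gene, because this driver can recombine in roughly 80% of them despite its reputation for targeting projection neurons. Here, however, the ChAT-positive cells lack the protein and all the positive nuclei belong to spiny neurons. C is zero, and the expression reduces to the ordinary estimate, 1 − s.

With s near 0.9, she should expect about one tenth of the control density. She can proceed with the usual comparison of matched sections from knockouts and Cre-negative littermates, which will show whether her locus recombines as readily as the reporter.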